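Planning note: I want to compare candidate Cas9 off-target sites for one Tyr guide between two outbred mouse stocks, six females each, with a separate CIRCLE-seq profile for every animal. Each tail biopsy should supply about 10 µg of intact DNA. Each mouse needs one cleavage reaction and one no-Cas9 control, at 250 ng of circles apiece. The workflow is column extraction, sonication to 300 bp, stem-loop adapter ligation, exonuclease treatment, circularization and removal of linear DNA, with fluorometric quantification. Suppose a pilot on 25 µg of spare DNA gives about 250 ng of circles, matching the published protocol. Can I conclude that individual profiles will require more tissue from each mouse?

The pilot gives a 1% yield, so a 10 µg biopsy would provide about 100 ng of circles against the 500 ng you need. With this workflow unchanged, that means about 50 µg per mouse. Fluorometric error is unlikely to explain a fivefold gap, dropping the control would still leave you short, and pooling would sacrifice the individual profiles.

Whether tissue is the limit depends on where the other 99% goes. Column extraction shears DNA somewhat, but that hardly matters when you are aiming for 300 bp. Sonication matters more, because besides setting fragment size it leaves ragged and chemically damaged ends, not all of which can be repaired and ligated. A fragment survives the exonucleases only if both ends receive a stem-loop, so inefficiency at each end is roughly squared, and every accompanying cleanup loses more. Matching the published yield shows that you are performing the method properly, including its built-in losses. It does not show that 10 µg contains too little information, since that is over a million diploid genomes.

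Those losses can be reduced. Tn5 tagmentation fragments the DNA and attaches circularization adapters in one step, bypassing sonication and the separate end preparation and adapter ligation. This is the basis of CHANGE-seq, which, as I recall, needs roughly fivefold less input. That figure is from memory and would put your biopsies right around the requirement, so it needs testing before you rely on it. Tn5 has some insertion bias, but using it for all twelve animals should affect both stocks similarly.

I would pilot tagmentation-based circularization on 10 µg of spare DNA, extracted as the biopsies will be, and see whether it delivers 500 ng of circles before arranging further sampling. For now you can conclude only that the sonication workflow needs more DNA, and treating that as a need for more tissue risks taking larger samples from the mice to cover an avoidable processing loss.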